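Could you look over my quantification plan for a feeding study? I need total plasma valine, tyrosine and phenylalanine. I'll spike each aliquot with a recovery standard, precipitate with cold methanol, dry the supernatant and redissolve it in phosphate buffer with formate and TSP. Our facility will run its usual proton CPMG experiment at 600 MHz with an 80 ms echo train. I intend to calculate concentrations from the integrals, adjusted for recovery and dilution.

Your calculation is appropriate. CPMG concentrations run low, sometimes by half, when plasma is measured intact and its proteins broaden and weaken the metabolite peaks. Those spectra need a correction based on excess linewidth.

Your methanol step disrupts binding and removes the protein before measurement. These three amino acids are nonvolatile and survive drying, so their peaks already reflect totals.

Integrate the resolved signals against your added reference, account for proton numbers, dilution and recovery, and report the concentrations without a linewidth factor.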